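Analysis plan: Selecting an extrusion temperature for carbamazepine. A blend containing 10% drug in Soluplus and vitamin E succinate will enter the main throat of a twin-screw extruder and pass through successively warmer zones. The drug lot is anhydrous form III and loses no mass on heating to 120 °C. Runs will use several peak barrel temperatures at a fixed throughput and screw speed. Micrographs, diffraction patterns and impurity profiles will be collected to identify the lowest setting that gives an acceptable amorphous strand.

It would be a mistake to attribute crystals in the cooler runs to drug that dehydrated too early. That explanation applies to hydrates, including some batches of carbamazepine dihydrate, that turn disordered on drying and recrystallize before a preblended polymer has softened. They call for melting the carrier first, cooling it and adding the hydrate just before strong kneading. The present lot has no crystal water to lose, so the single feed and rising profile will stand.

Residual crystals will be read as incomplete dissolution in the polymer. For each setting, we will wait for steady torque, record the actual melt temperature and collect three separated lengths of strand. Thin sections will be inspected between crossed polarizers, using the same number of fields for every sample. Diffraction will identify the crystal form where enough is present, but a featureless pattern alone will not count as a pass.

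We will select the lowest temperature at which every sample is free of visible crystals and meets the impurity limits, then confirm it in an independent run. If none qualifies, we will increase mixing or decrease the drug content.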